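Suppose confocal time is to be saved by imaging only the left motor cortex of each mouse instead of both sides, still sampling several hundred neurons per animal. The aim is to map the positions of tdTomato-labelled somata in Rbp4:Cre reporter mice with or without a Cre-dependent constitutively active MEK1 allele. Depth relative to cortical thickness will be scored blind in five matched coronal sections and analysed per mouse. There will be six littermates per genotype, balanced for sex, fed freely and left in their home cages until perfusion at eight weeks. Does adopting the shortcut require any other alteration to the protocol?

Rbp4:Cre activates both the reporter and the MEK1 allele in a subset of layer 5 projection neurons. Because these components are inherited, they act in both hemispheres, with no injection or electroporation to create a treated side. Any effects of Cre or tdTomato themselves are shared by the two genotypes. Active MEK1 may alter cell growth or cortical thickness as well as position, but nothing in its delivery favours left or right, and relative depth already allows for overall changes in thickness.

Handling could introduce asymmetry if it involved training one forelimb, since the opposite motor cortex would then receive different experience. These mice remain in their home cages with free access to food, so no such demand is imposed. Spontaneous paw preferences may persist, but are unlikely to shift appreciably the positions of somata laid down during development. Using the left side throughout also holds any consistent anatomical asymmetry constant, while littermates and sex balance limit other background differences.

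Perfusion and mounting can shrink tissue, and an oblique coronal cut can exaggerate its thickness. Normalised depth and matched sections address those effects just as they would with bilateral imaging. The confocal laser bleaches fluorophore as it scans, but omitting the right cortex adds no exposure to the left. Bright tdTomato in dendrites can obscure some somata, though that difficulty is the same on either side.

The remaining cost is the loss of some averaging within each animal. Several hundred neurons across five sections should still estimate each mouse's depth distribution well. With analysis per mouse, the sample size remains six per genotype, and precision is likely to depend mainly on variation between animals, which a second hemisphere would do little to reduce.

No other alteration is required. Image the left motor cortex only and keep the rest of the protocol unchanged.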